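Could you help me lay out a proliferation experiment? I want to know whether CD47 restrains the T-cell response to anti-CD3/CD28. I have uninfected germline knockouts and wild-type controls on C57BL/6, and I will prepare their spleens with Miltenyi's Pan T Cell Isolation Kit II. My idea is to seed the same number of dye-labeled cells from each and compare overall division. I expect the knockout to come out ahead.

A quick comparison could credit T cells with division that belongs to other cells. Immature NK cells pass through this kit because they lack CD49b, CD11b and B220, and your knockouts will yield more of them. NK1.1+ cells also divide within two days in these cultures, more so in knockout ones.

Set aside some of every preparation before adding dye. Block Fc receptors and stain for viability, CD3, CD4, CD8, NK1.1 and CD122, using whole spleen to place the NK gate. To find how many live cells to seed, divide your intended T-cell number by the CD3+ fraction of live singlets.

Repeat the stain at harvest and read dye dilution in CD4+ and CD8+ cells that are negative for NK1.1. Surface CD3 falls with stimulation, making it a poor gate by then.

That is sufficient when contaminants are few and similar. Gating leaves any influence on neighboring cells, however, so with substantial or unequal carryover, add sorted CD4+ and CD8+ cells at matching T-cell numbers. Attribute to T cells only the difference that remains after sorting.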